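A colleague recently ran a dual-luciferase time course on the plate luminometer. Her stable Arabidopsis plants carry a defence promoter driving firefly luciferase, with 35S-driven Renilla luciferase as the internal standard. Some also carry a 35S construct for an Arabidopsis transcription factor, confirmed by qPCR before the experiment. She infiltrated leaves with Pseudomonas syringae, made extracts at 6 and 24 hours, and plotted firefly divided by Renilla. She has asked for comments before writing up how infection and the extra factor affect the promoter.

Dividing by Renilla and confirming the overexpressor beforehand is standard practice, but both assume that infection leaves 35S output alone. In infiltrated leaves it may weaken, persist or strengthen within about a day. If Renilla halves, her ratio doubles with no change in firefly. The factor's abundance could shift as well, and induction of its native gene could remove the transcript difference between genotypes.

I recommend the following repeat.

1. Use at least two independent overexpressing lines, plus reporter plants that are wild type for the factor. Include an untreated baseline and mocks at every time.
2. Most importantly, divide the infiltrated tissue itself between luminometry and expression assays. Keep both existing harvests and add one at 14 to 20 hours. Even 6 hours needs checking, since nobody knows when changes begin. Process distant leaves separately if they enter the argument.
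3. Measure the factor's transcript and protein with assays that see both native and introduced forms, because production and breakdown can each change.
4. Normalise these measurements, and each luciferase separately, to references demonstrated to be stable during infection. Renilla should no longer be the denominator.
5. Compute retention for Renilla and the factor at each time by dividing the infected transgenic value by the mock transgenic value.
6. Compute the factor's overexpression by dividing the infected transgenic value by the infected wild-type value.
7. If she follows up with GUS staining, she should score midvein, secondary veins and mesophyll from 0 to 4, compare only matching tissues, and confirm by immunoblot in case the stain saturates.

She can credit extra factor only in tissues and at times with a verified excess. If both luciferases fall, she should not assume regulation specific to her promoter.

Her constructs may prove stable. Evidence of decline is narrow, and outcomes differ from lab to lab for reasons nobody has identified, so her own retention values must decide.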